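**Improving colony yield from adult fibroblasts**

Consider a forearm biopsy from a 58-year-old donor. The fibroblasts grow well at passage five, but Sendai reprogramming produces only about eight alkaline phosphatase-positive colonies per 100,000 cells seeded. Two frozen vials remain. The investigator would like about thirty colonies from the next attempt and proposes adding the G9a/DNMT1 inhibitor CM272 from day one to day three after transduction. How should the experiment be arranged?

Either remove CM272 from the plan or replace the vector before thawing a vial. The proposed combination may produce no colonies whatever.

An enhancer that roughly triples lentiviral yield seems a safe addition to any protocol. CM272, however, works by helping the reprogramming factors bind chromatin, and it is useless if their supply stops. Sendai maintains that supply by continually copying its RNA. The drug induces type I interferon response genes in fibroblasts, and these probably shut the copying down. Enlarging the experiment is therefore likely only to consume more cells.

The simplest course for this donor is to seed about 400,000 cells with Sendai alone, plus a margin. To keep the drug while avoiding integration, use episomal plasmids and treat after transfection. Where integration is acceptable, use inducible lentivirus and treat for the 48 hours directly before doxycycline. Leave no interval, because H3K9me2 returns within two days of withdrawal.

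With either alternative, begin at 200 nM for 48 hours. Adjust the dose until H3K9me2 falls relative to total H3 while proliferation holds steady. There is little headroom, as about one and a half times this concentration can halve growth. Near day 30, divide colonies by cells seeded and compare with a vehicle control sharing the donor and vector. Colonies should be more numerous but will not appear sooner.

The evidence for the Sendai conflict is thin, and its mechanism remains an inference. To check it locally, assay OAS1, MX1 and MX2 after treatment. If they increase, confine the combination to three pilot wells beside three vehicle wells, and size production from untreated yields. Monitor vector RNA and viability for the first week. Declining RNA in healthy cultures points toward antiviral restriction. Washing the drug out before transduction is an untested remedy, and the antiviral genes would already have been induced.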